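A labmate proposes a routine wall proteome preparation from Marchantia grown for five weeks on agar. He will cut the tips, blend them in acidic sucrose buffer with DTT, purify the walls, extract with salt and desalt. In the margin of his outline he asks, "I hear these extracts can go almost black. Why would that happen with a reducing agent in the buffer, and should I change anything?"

What you heard is right. At pH 4.6, tips of that age give dark brown to nearly black extracts despite DTT. Your last step is no safeguard, since an Econo-Pac 10DG column does not remove the dark material.

The probable explanation is that phenolics remain in the walls and become oxidized, possibly by the plentiful polyphenol oxidases and peroxidases. What is known to help is grinding with TCEP, DTT and polyvinylpolypyrrolidone (PVPP) together, which gives light brown extracts good enough for proteomics. TCEP is a likely reason, though total reductant, timing or PVPP may contribute. It might help by staying active in acid, where little DTT is in its reactive form, or its hydrochloride might lower the pH enough to slow oxidation.

Please put these steps ahead of the main preparation.

1. Mix a base of 5 mM sodium acetate (pH 4.6), 0.4 M sucrose, protease inhibitors and PVPP, for which 1% is a customary start.
2. Supplement separate portions with 20 mM DTT, with 30 mM DTT, and with 20 mM DTT plus 10 mM TCEP. Titrate each to pH 4.6 afterward. Make the last one again without titrating, and write down its pH.
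3. Blend two samples from a single harvest in each buffer, with identical timing. Use several grams per sample, as each gram provides only some 20 µg of protein.
4. Purify the walls, extract with salt and compare colors. Paleness confined to both TCEP buffers means TCEP itself helps. Paleness with 30 mM DTT as well means more reductant suffices. Paleness only in the untitrated buffer, with a lower pH, implicates acidity. Darkness throughout means the recipe doesn't suit your material.
5. Assay the protein and check that duplicates show the same distinct SDS-PAGE bands.

Accept a light brown tint, and do the large preparation in the buffer that stays pale while giving enough protein and clear bands.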